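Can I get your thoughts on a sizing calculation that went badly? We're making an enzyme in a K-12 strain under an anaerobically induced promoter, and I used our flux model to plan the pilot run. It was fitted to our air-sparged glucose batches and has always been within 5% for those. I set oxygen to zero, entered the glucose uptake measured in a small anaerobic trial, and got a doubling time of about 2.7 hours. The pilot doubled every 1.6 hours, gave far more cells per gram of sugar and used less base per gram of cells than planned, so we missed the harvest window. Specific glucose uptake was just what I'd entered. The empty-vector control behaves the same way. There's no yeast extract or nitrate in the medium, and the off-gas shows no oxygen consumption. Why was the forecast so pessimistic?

Most likely your model charges too much ATP for growth and maintenance, and the aerobic fit concealed it. Aerobic data mainly constrain the balance between ATP yield from respiration (the P/O ratio) and ATP demand. If both are too high, the errors cancel and the fit looks excellent. Remove oxygen and the generous supply disappears, but the inflated demand remains. Real maintenance costs can also differ between the two conditions, so both maintenance terms need replacing for anaerobic work.

Your cells grew at 0.43 per hour against a predicted 0.26, so they made about 1.7 times the biomass per gram of glucose. The lower base use fits too, because fermentative acid production roughly tracks ATP production. Less acid per gram of cells suggests less ATP spent making them.

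I would check these in order.

- Refit the maintenance terms. Fix growth, glucose uptake and product rates at the pilot values, remove both the growth-associated and non-growth ATP costs, and maximise ATP hydrolysis. Compare that with what the original terms demand at 0.43 per hour. A large shortfall supports this diagnosis.
- Look for leftover aerobic constraints. Pyruvate formate lyase, acetate and ethanol formation, and fumarate reductase must be available. Mixed-acid fermentation gives up to about 3 ATP per glucose, against 2 for lactate alone. If predicted products differ markedly from your supernatant HPLC, correct this before refitting.
- Verify the biomass conversion with a direct dry weight, since cell size changes anaerobically. This could distort yield and specific uptake, though it would not explain the doubling time alone.

One growth rate cannot separate the two maintenance terms. For K-12 fermenting glucose, the total can be nearly independent of growth rate, so for now set the growth-associated term near zero and fit the non-growth term to the pilot, starting around 20 mmol ATP/gDW/h. Change ATP, water, ADP, phosphate and protons together in the biomass reaction, keeping the ATP used as a building block. That size and flat shape do not hold everywhere and are doubtful at low glucose uptake, so vary both terms and validate on an independent small batch. To resolve both, use three or four anaerobic chemostat rates and plot the fitted maintenance against growth rate.

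Size the next pilot on the measured 1.6 hour doubling time, yield and base demand. Trigger harvest from cumulative base addition or residual glucose, calibrated against enzyme activity, so that a timing error cannot cost you the batch.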